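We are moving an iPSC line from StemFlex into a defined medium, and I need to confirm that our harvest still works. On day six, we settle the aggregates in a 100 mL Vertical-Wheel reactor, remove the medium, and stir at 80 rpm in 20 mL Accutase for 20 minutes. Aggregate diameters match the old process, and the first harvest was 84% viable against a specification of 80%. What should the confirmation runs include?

The customary check is viability plus enough cells to reseed, but both can pass when over half the culture has disappeared. Burst cells and cells tangled in released DNA go uncounted, and normal aggregate size offers no assurance.

Make recovery your deciding measurement, starting with an expendable vessel beside StemFlex controls. While stirring keeps everything suspended, remove 3 mL and note the volume left. Spin the sample down and give it 20 minutes in 1 mL Accutase at 37°C. Flick at five-minute intervals and pipette only at the finish. Average three counts, divide by three to correct for concentration, and multiply by the volume left. That is the number available.

Now harvest, watching for strings or unusually clear liquid. Express the harvested total as a percentage of the number available, and compare it with the StemFlex replicates.

A much better tube yield points toward medium-dependent shear sensitivity, so a shorter digest may not help. This remains a hypothesis, which you can test with slower stirring. Approve the switch after three serial passages with steady recovery, expansion, and morphology.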